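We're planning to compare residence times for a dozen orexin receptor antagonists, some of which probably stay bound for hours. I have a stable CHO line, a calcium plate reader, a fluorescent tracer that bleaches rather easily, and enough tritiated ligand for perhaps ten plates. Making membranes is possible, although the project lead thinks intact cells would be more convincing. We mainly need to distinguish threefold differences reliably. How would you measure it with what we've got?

I'd rank all twelve by recovery of the calcium response after washout in intact cells, then spend the tritium on confirming their off-rates. Calcium gives only apparent residence times, because receptor reserve and turnover affect recovery. I'd skip the fluorescent tracer, since bleaching over hours could masquerade as dissociation.

Preincubate cells for two to three hours with each antagonist at about ten times its Ki, wash three times with warm buffer containing 0.1% BSA, and challenge separate wells with an EC80 of orexin A after 0, 15, 30, 60, 120, 240 and 360 minutes. Work at 37 °C and stagger the washouts so that dye loading stays constant. Include time-matched vehicle wells, unwashed wells and a fast-dissociating reference antagonist. Replace the buffer periodically, because lipophilic compounds can leach from cells and plastic, rebind and look falsely slow.

For the actual rates, use Motulsky-Mahan competition association on membranes. Allow two plates to establish the radioligand's kinetics, six for the compounds and two for repeats. Eight time points at one concentration, around three to ten times Ki, let you fit six compounds plus total and nonspecific controls comfortably on each plate, giving three independent runs. Use the spare wells for a second concentration of the slowest compounds, and choose the times from the calcium results. That should usually resolve threefold differences, provided the radioligand dissociates faster than the competitors.

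The slowest compounds may give poorly defined off-rates, particularly if your radioligand is itself slow, so check this on the first plates. In that case, preincubate with unlabelled antagonist, wash or dilute a hundredfold, and follow the return of radioligand binding against a vehicle control. Report anything that barely recovers as a lower limit on residence time.

Agreement between the two rankings should give your project lead stronger evidence than either assay alone.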